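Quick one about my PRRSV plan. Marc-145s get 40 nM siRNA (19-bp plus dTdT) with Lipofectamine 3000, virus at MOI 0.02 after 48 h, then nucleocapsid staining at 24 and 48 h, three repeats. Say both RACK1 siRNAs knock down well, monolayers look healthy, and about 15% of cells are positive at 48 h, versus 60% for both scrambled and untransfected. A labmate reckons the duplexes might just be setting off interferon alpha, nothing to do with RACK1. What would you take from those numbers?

For these numbers to mislead, both RACK1 duplexes would need an antiviral effect that the scrambled duplex lacks. Scrambled and untransfected cells both reach 60%, which argues against meaningful protection from the lipid or from duplex RNA in general. What that control cannot reveal is sequence-dependent interferon induction.

Marc-145 cells can mount an interferon response, and PRRSV is sensitive to it. However, sequence-dependent recognition of siRNA runs mainly through TLR7 and TLR8 in immune cells, and is unlikely to be strong in this kidney epithelial line. A 19-bp synthetic duplex with dTdT overhangs and no 5′ triphosphate is also a poor trigger for RIG-I, MDA5 or PKR. Two different sequences would each have to overcome those limitations enough to cut infection fourfold, which is improbable. Shared off-target silencing requires a similar coincidence, and healthy monolayers argue against toxicity of that size.

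The likeliest reading is that RACK1 supports efficient PRRSV infection in Marc-145 cells, with knockdown reducing the infected fraction by about 75%. Duplex-triggered interferon is an unlikely explanation. Because MOI 0.02 and 48 hours allow several rounds of infection, the result does not identify whether entry, replication or spread is affected, or whether RACK1 acts directly or through host signalling.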